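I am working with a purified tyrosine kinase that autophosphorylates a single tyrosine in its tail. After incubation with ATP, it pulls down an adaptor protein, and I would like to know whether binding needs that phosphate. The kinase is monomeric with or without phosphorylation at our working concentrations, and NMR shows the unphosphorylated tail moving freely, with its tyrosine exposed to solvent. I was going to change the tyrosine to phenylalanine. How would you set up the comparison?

Your mutant suits this question. Phenylalanine can accidentally imitate phosphorylation when the unmodified tyrosine hydroxyl helps fasten an oligomer together, since either change breaks the contact. Your kinase is a monomer with a free tail, so it has no such contact to lose.

Purify wild type and mutant in parallel. Treat both with phosphatase, because recombinant kinases can emerge already phosphorylated, and then remove the phosphatase. Check on a peptide substrate that the mutant remains active.

Incubate each protein with and without magnesium and ATP, remove the nucleotide, and blot to confirm that only ATP-treated wild type gains the tail signal. Run replicate pull-downs with equal amounts of kinase across several adaptor concentrations, including a beads-only control. Subtract that background and divide bound adaptor by recovered kinase.

If ATP increases binding to wild type while the mutant stays at the unphosphorylated baseline, conclude that tail phosphorylation promotes binding. If the mutant responds equally well, that phosphate is dispensable.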